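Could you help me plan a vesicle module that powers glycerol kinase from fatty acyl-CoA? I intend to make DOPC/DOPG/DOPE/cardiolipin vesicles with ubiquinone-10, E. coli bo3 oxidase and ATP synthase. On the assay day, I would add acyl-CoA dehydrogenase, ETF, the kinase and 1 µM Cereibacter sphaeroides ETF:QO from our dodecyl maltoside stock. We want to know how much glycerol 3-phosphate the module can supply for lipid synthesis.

Your ETF:QO would reach the vesicles after they are finished. Added that way, it transfers electrons but impairs ATP synthesis from about 0.5 µM upward, and acyl-CoA will yield no ATP for your kinase. The NADH dehydrogenase NDH-2 works by direct addition at 1 µM, but that success does not carry over.

Co-reconstitute instead. Treat the liposomes with 0.5% sodium cholate, then add ATP synthase, bo3 oxidase and ETF:QO, in that order. After 15 minutes at 4 °C, desalt and pellet them. Expect a modest ATP supply, and measure glycerol 3-phosphate production with these vesicles.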